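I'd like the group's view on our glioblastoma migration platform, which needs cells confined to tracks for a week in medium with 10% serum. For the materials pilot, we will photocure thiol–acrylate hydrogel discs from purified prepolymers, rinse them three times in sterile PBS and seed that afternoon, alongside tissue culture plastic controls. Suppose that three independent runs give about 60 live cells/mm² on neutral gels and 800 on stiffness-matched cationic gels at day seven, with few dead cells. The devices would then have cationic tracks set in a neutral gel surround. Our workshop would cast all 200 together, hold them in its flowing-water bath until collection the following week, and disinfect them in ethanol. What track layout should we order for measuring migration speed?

Any track layout depends on the neutral surround excluding cells for seven days. The pilot shows a roughly thirteenfold difference in cell number, so the issue is what caused it and whether that cause survives manufacture.

Stiffness is matched, and three independent runs make chance unlikely. Serum protein adsorption evidently did not erase the contrast, assuming the pilot used the intended medium. Charge-assisted adhesion is therefore a reasonable explanation. However, the pilot tested gels rinsed briefly and seeded within hours, whereas the devices will spend about a week in running water and then meet ethanol.

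One possibility is that fresh neutral gels release something that suppresses attachment or growth. Purified prepolymers and few dead cells argue against outright toxicity, although dead cells can detach unseen. Neither observation excludes harmless, uncrosslinked chains left after curing. Such hydrophilic material could keep a surface repellent, survive three rinses, and be extracted by a week of flowing water. The workshop would then be washing away the property that confines the cells.

The bath could also alter the network. Thiol–acrylate gels are known to contain hydrolysable esters, and nearby amines can accelerate their cleavage, shedding positive charge or leaving carboxylates. Survival for a week in warm medium makes wholesale disintegration unlikely. It does not show that an aged surface recruits cells equally well, because the pilot cells attached to fresh material and could then deposit their own matrix.

Loss of contrast is thus a credible risk, though unproven, and all 200 devices would share it. Changing track width or spacing would not rescue a surround that had become adhesive. Day-seven counts on separate discs also combine attachment with proliferation and do not show that a cell stops at a boundary.

No production layout should be ordered yet. A few pieces with simple straight tracks should go through the full workshop bath and ethanol treatment, then be seeded beside freshly cast pieces and scored for boundary crossing over seven days in 10% serum. The batch of straight parallel tracks should follow only if the processed pieces keep cells confined.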